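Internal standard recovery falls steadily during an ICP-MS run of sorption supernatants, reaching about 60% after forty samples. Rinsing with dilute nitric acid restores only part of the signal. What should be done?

The likeliest cause is deposition on the cones from background electrolyte or dissolved sorbent, which fits a steady decline that rinsing only partly reverses. Inspect and clean the sampler and skimmer, check the injector, then condition with diluted matrix for about 15 minutes and retune.

To prevent a repeat, dilute samples in 2% nitric acid to below 0.2% dissolved solids, preferably below 0.1%. Even 0.1 M sodium chloride is nearly 0.6%. Filter before acidifying, so that sorbent fines cannot dissolve and release analyte. If detection limits prevent dilution, try aerosol dilution or shorter batches with longer rinses.

The next suspects are a partly blocked nebuliser and worn pump tubing, both quick to check before removing the cones. Changed nebuliser backpressure suggests a blockage, which needs soaking or backflushing, and an argon humidifier helps prevent it. Slow uptake at normal pressure suggests the tubing needs replacing. If a calibration standard gives its original analyte counts while only the internal standard is low, check that feed line and mixing tee.

Rerun samples that fell below your method's recovery limit, commonly 70%, or followed the last passing check standard. Run a blank and check standard every ten samples, and randomise the order so that drift cannot masquerade as a sorption trend.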